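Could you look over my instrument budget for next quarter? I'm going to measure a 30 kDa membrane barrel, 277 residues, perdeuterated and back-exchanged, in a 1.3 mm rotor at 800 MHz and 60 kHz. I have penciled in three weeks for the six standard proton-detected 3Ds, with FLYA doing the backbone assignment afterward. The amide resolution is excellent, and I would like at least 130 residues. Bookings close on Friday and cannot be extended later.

Increase the request before Friday. On six spectra I would budget for only about 70 confidently assigned residues, a quarter of your chain, despite the resolution.

1. Keep the three weeks, and add time for both halves of one pair. Use either 4D (H)COCANH and (H)(CO)CACONH, or 3D (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. That should roughly double the yield and put you near your target. It isn't known which pair pays better per day, so take the one your facility runs routinely.
2. Estimate the extra days from the scans, sampled increments and time per scan for those two experiments.
3. Leave the other pair out of the budget. Spectra beyond the first pair are likely to bring only some 15 to 30 more residues.
4. Give all eight peak lists to FLYA, and retain shifts on which at least 80% of ten runs agree. Confirm them in the spectra, and extend the stretches by hand if you are a little short.

Submit the booking for eight experiments.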